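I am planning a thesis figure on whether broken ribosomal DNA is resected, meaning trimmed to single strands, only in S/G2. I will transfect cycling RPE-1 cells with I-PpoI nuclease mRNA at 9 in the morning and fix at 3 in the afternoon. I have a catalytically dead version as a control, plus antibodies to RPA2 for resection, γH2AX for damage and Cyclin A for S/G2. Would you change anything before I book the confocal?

Your fixation falls 6 hours after transfection, which is late for RPE-1. With I-PpoI mRNA, these cells resect mainly in S/G2 for the first 2 hours, but G1 cells start by about 4. Your afternoon sample could understate or conceal the restriction you want to show.

Fix an extra set from the same transfection at 11. At both times, count RPA foci in and around nucleoli in cells with nucleolar γH2AX. Compare Cyclin A-positive with Cyclin A-negative cells, each against its own dead-enzyme background.

If either group lacks damage, or neither has RPA, improve delivery or fix a little later. If both are equally positive at 11, try a 1-hour sample before deciding that stage is irrelevant.

Include cells depleted of the resection factor CtIP, which strongly reduces RPA foci after I-PpoI cutting. It remains open whether late G1 foci respond that way, so examine them too.

An undiminished gap at 3 means that sample will serve. Otherwise, build the figure on the 2-hour cells and give late G1 signal its own panel.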